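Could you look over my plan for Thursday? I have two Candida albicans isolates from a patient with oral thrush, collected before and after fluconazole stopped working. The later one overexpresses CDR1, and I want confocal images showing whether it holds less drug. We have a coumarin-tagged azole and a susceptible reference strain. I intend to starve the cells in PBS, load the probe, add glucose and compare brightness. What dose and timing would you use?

Change the loading medium first. Starvation suits rhodamine 6G, but a coumarin azole can leave even susceptible cells dark in PBS, with or without glucose. Both isolates could look resistant.

Dilute overnight cultures 1:50 into YPAD and shake for two hours at 30 °C. Add 1 µM probe directly and incubate for another two hours, saving PBS for washing and mounting. Subtract mean background from mean cell intensity in each image, then average across independent experiments. A dark isolate is interpretable only if your reference labels that day.

Use the lowest dose that clearly labels the reference, and run a time course. The probe is an active antifungal, and long exposure can boost its own entry, probably by damaging membranes. Compare the isolates before any late surge.

The evidence on media is narrow, so check it with a PBS tube of your reference alongside. Confirm efflux separately by following glucose-driven rhodamine loss from starved cells, and measure minimum inhibitory concentrations, which brightness does not reliably predict.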